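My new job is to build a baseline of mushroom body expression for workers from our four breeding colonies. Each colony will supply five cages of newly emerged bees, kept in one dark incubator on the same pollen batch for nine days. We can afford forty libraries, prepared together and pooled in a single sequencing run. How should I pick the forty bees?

Sequencing batch is the obvious worry, but one preparation and one run take care of that. I'm less comfortable letting elapsed time stand for developmental stage. When individuals pass through a transition at different speeds, a group of one age is a mixture, and its average depends on who happens to be sampled.

Nine-day-old caged workers are such a mixture, some nurse-like and some forager-like despite never having flown. Their expression differs especially in the region containing the mushroom bodies. If one colony's ten bees happen to include six forager-like ones and another's include one, I'll record that accident as a lasting colony difference.

So I'll classify first and pick afterwards. I'll take a random surplus from every cage, record body and gut weights, and score hypopharyngeal glands blind from 1 to 5. Each gutted abdomen goes to −80°C unwashed, for a ten-minute hexane extraction and GC–MS. Hive nurses and pollen foragers will identify the hydrocarbon clusters, with glands and weights as confirmation. If colonies really differ in their proportions, I'll choose randomly and report expression with and without adjustment for state. If not, each colony's ten brains will contain the same mix of states.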